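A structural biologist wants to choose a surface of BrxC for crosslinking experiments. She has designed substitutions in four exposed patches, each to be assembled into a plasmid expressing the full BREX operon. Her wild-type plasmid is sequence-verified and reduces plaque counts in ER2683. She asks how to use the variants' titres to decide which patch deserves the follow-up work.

Begin with the measured quantity, P = titre on empty vector / titre on the variant.

An intact clone reports the effect of its substitution. A clone disabled elsewhere gives P near 1 whichever patch was edited. Ranking patches therefore requires intact operons.

Now let d be the defective fraction of assembled plasmids, and s the chance that an active plasmid yields a colony, relative to a defective one. In this simple model, the defective fraction of colonies is d / [d + s(1 − d)]. As s approaches zero, that fraction approaches one, even when errors are rare.

The first host sets s, and a later transfer cannot undo its selection. A standard cloning strain such as DH10B can yield only broken BREX operons, although this explanation remains untested.

She should therefore transform each assembly directly into ER2683, which maintains her active system, and sequence whole plasmids from several colonies. Varied, persistent damage calls for another host before further screening. Only verified clones should be ranked, in at least three biological replicates beside wild-type, empty-vector and brxC-deletion controls.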